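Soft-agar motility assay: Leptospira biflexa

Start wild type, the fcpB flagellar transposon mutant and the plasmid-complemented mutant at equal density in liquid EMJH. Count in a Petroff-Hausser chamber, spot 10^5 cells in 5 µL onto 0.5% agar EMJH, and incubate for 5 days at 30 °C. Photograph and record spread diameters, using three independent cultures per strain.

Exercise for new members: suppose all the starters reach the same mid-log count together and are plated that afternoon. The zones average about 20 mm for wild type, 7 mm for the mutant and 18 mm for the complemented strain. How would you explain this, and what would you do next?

A zone in soft agar expands through both swimming and multiplication, so I first ask whether the mutant could simply be growing slowly. The starters began at equal density and reached the same mid-log count together, which argues against a substantial growth defect in EMJH. A 5 µL spot is already roughly 3–4 mm across, so the mutant has added only about 3–4 mm, against 16–17 mm for wild type. Growth alone would have to be severely impaired to explain that, and I would have seen it in the liquid counts. Equal inocula from the same growth phase also make a long, mutant-specific lag unlikely.

Next I wonder whether the transposon affects a neighbouring gene, or whether the strain carries a second mutation. Supplying fcpB restores the zone to 18 mm, recovering 11 of the 13 mm lost, so neither can be the main cause. The small remaining gap could easily reflect expression from a plasmid or ordinary plate variation.

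I would explain the result as a motility defect caused by loss of FcpB and largely reversed by complementation. FcpB is a flagellar sheath protein, and the coiled periplasmic flagella shape and drive the cell ends, so an altered sheath should make propulsion less effective. The plates don't show exactly how movement fails, so next I would record all three strains by dark-field microscopy in liquid and in a viscous medium such as methylcellulose, measuring speed, the fraction of cells that translate, and their hooked or spiral ends. I would then purify flagella, confirm loss and restoration of FcpB by immunoblot, and compare filament curvature and thickness by electron microscopy.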